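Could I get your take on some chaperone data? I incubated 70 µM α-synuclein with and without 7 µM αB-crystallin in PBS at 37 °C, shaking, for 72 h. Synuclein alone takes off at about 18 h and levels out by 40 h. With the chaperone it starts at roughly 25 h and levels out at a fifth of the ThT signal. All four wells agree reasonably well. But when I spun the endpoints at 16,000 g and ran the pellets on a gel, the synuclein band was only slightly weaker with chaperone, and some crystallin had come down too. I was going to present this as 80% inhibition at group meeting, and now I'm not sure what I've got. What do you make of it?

My best bet is that αB-crystallin delays aggregation but reduces the final amount much less than ThT suggests. It binds along synuclein fibrils, which would explain its presence in the pellet and could lower the signal by blocking dye binding or altering fibril packing.

The next possibility is that it diverts synuclein into non-fibrillar aggregates that pellet but barely light up. Your gel could also be understating a real difference, since heavy bands saturate and unwashed pellets carry over soluble protein.

I'd first run total, supernatant and washed pellet beside a synuclein dilution series. If the control has mostly aggregated, true 80% inhibition should leave around 56 µM or more in the supernatant. Use 100,000 g if you can, as 16,000 g misses small fibrils, and include crystallin incubated alone to see whether it pellets by itself.

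Meanwhile, add 7 µM crystallin to finished control fibrils, alongside a buffer addition. A prompt ThT drop with an unchanged pellet points to dye interference. If that leaves things unclear, negative-stain TEM will distinguish fibrils from amorphous material.

For group meeting, show both results and say that the chaperone extends the lag from about 18 to 25 hours and lowers the ThT plateau by 80%, with only a small apparent drop in pelleted synuclein.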